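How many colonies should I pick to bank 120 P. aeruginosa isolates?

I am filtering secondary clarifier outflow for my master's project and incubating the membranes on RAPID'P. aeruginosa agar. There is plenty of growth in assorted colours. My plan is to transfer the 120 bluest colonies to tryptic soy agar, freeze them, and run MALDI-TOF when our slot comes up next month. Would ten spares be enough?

Pick about 180, and change which ones you pick. The bluest colonies are a poor choice, because in effluent those that are only blue or green usually belong to other species. Most P. aeruginosa have some brown in them.

Going straight to tryptic soy agar also skips a cheap screen. Some organisms grow on top of a membrane but cannot grow in direct contact with the selective agar. Nearly all P. aeruginosa can, so one more plate removes many impostors at little cost.

1. Incubate your filters at 41.5 °C for 21 ± 3 hours, and work from those carrying 10–80 colonies.
2. Pick blue, green and brown colonies, including blends of these.
3. Streak each straight onto fresh RAPID'P. aeruginosa agar, at most eight to a plate, and incubate as before.
4. Keep whatever regrows in a target colour. Expect to lose about a quarter, leaving around 135.
5. Identify those by MALDI-TOF, since roughly one survivor in ten will still be something else. About two thirds of the original picks should be right, which is why you allow 1.5 picks per isolate wanted.

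These proportions rest on limited evidence, so try to get a first batch identified early and adjust. For that batch, take every colony of any colour from several filters and streak it on non-selective agar too, so that you can identify the failures. Tally true and false positives (TP, FP) and true and false negatives (TN, FN). Work out sensitivity, TP/(TP+FN), specificity, TN/(TN+FP), and the false share of presumptives, FP/(TP+FP), both before and after the restreak. You want a large drop in the false share with sensitivity almost unchanged.

Repeat that check if you change temperature or medium. In particular, do not expect the screen to help on mPA-C.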